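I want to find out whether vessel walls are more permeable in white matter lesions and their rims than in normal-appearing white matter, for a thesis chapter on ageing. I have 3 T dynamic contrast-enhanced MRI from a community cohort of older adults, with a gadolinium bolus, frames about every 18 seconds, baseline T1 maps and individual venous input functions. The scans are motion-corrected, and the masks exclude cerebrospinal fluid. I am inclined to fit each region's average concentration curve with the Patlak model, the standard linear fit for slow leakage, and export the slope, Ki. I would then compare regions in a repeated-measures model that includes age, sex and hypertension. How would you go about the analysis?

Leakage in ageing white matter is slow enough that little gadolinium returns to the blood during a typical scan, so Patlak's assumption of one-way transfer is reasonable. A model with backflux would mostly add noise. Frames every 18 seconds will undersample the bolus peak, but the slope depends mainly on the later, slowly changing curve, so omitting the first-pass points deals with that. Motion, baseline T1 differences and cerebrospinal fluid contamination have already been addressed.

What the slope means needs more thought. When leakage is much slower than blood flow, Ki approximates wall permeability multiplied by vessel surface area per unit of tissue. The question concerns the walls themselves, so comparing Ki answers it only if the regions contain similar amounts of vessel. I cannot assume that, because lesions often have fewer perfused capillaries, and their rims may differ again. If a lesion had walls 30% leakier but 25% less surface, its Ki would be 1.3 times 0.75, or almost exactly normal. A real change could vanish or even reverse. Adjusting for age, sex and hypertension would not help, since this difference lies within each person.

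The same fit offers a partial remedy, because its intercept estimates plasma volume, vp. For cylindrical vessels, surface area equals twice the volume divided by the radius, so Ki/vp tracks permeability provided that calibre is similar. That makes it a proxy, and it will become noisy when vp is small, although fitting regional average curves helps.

Is similar calibre a safe assumption in diseased tissue, though? Suppose a lesion had half as many vessels, each with 1.6 times the radius. Its surface would be 0.8 of normal and its plasma volume 1.28 of normal. Walls 60% more permeable would then raise Ki by 28% and leave Ki/vp unchanged. The correction would erase a real effect, and these scans alone cannot tell me whether that has happened. Labs differ even on whether vp is higher or lower in lesions and rims, so the direction needs checking in this cohort.

I would keep Patlak, export both Ki and vp, and compare each across regions. Then fit the planned repeated-measures model with and without regional vp as a covariate, reporting both sets of contrasts with confidence intervals. Unadjusted differences describe leakage per tissue volume. An increase that survives adjustment suggests leakier walls, while one that disappears does not rule them out. I am confident in that limited reading, but estimating permeability itself would need an independent measure of vessel surface.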